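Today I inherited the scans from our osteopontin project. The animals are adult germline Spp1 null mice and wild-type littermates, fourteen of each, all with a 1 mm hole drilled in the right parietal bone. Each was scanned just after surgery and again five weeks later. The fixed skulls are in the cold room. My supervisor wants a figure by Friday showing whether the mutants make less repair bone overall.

These numbers arise as cells lay down bone on top of the skull, at the cut rim and underneath along the dura, and the scanner counts it all together with the old plate. Could that sum hide what I am looking for?

It could if the deletion reached only some of those cells. With SMA-CreERT2, for instance, the dural side largely escapes, and it makes over half of the new bone. I would then need separate tracings at each site.

But these are germline nulls. The gene is missing from dura, periosteum and rim alike, and the question concerns overall repair. Ordinary microCT fits the job.

I will code the files, register each final scan to its postoperative scan, and apply one threshold and one region covering the hole plus a fixed border. Subtracting the starting bone volume gives me one gain per mouse. Friday's figure will show those gains by genotype, the estimated difference and its confidence interval, with remaining defect area in a second panel.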